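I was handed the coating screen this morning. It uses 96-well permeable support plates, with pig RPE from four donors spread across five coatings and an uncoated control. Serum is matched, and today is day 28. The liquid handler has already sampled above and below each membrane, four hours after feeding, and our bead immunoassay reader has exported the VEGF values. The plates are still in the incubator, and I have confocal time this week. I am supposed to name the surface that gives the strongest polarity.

I could sort the export by basal:apical ratio, but what would that tell me? Beads sample the same medium an ELISA would. With such a short collection, coated wells can look unpolarized or backwards while the cells are fine, so the control might win undeservedly. More wells would not remove that bias. Collecting for 24 hours and correcting for volumes would be sensible, though it is not a proven cure.

I need to see where a membrane protein sits. I will fix the membranes and stain nuclei and BEST1, which belongs basolaterally. Confocal side views would save a lot of cutting, but pigment could obscure the far surface. I will first verify that both surfaces resolve, and use 10 µm frozen cross-sections if they do not.

For each well, I will take summed BEST1 intensity over signal area on each side, then divide basolateral by apical. I am looking for values above one. Donor means will be averaged to rank the surfaces, and gaps within donor scatter will count as ties, settled by resistance, cell shape and culture success. I will check the leader's ZO-1 and actin. The bead data go in a supporting column.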